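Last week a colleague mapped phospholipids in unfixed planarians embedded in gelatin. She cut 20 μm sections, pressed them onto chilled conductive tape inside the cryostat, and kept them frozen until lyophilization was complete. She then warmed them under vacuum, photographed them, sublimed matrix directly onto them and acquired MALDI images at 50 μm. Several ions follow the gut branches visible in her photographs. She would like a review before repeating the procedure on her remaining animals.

The preparation is appropriate, and she should continue with it.

With planarians, a reviewer should ask whether liquid ever evaporates from the section. When unfixed sections are rinsed, as for peptide imaging, both nitrogen and desiccator drying can split them, most likely because menisci pull on the walls of fine pores. The remedy in that case is to pass directly from isopropanol into supercritical CO₂ drying.

Her sections were never rinsed, and they stayed frozen until dry. Their water left by sublimation, so there was no retreating meniscus. Introducing isopropanol and CO₂ would also risk extracting the lipids she wants to see.

For the remaining animals, she should work as follows.

1. Cut at the same thickness and orientation, saving neighboring sections for histology.
2. Mount on prechilled tape with cold tools, and carry the sections to the lyophilizer on a cold block so that they cannot thaw.
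3. Dry them completely and let them reach room temperature before venting, which keeps moisture from condensing on them.
4. Photograph each one, setting aside any with folds or knife marks.
5. Sublime the same amount of matrix each time and image promptly, since lipids oxidize during storage.
6. Calibrate the instrument and acquire with unchanged settings, including some surrounding gelatin to identify background ions.
7. Overlay the ion maps on the photographs and histology, and check that the gut pattern recurs in separate animals.
8. Confirm the important lipid assignments by tandem mass spectrometry.

The cold transfer deserves the most care, because a thaw would bring liquid back into the tissue and could blur the maps. As in any MALDI image, brightness reflects ionization efficiency as well as abundance. With that ordinary qualification, she can describe these ions as associated with the gut.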